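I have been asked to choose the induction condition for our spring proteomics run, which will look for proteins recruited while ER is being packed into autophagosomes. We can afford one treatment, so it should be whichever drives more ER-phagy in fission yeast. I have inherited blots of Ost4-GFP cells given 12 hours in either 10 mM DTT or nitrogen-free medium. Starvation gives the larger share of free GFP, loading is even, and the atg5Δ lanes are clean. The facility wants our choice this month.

My choice depends on how much ER gets captured, but free GFP appears only after vacuolar proteases have acted. DTT can inhibit that proteolysis, leaving delivered reporter in the full-length band. The underestimate could be large enough to make me book the weaker inducer. Even loading and clean atg5Δ lanes cannot reveal this, and a second reporter would share the bias. I need measurements that work without digestion.

1. I will split cultures into untreated, 10 mM DTT and nitrogen-free portions, taking every readout at 12 hours.
2. I will measure capture in fsc1Δ cells, where autophagosomes accumulate because fusion with the vacuole is defective. This matters most. After fixation with 1% glutaraldehyde and 4% potassium permanganate, I will examine thin sections by electron microscopy and count double rings, meaning autophagosomes that enclose a membrane ring. I will report these per cell for more than 50 cells per condition, chosen by one rule. Counting every autophagosome would mix in bulk autophagy.
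3. I will check specificity in fsc1Δ yep1Δ cells. Labs disagree about how selective the yep1 deletion is, so losing double rings will persuade me only if ordinary autophagosomes persist under that treatment.
4. I will image fusion-competent cells with Cpy1-mCherry marking the vacuole. Delivery is background-corrected vacuolar GFP divided by whole-cell GFP, minus the untreated value. This estimate is unvalidated and sensitive to vacuolar pH.
5. I will choose by capture and delivery, reporting the blots separately as evidence of autophagy-dependent processing.

If DTT leads on capture while trailing on cleavage, I will suspect impaired degradation, though that would not prove it. Evidence for such a reversal is thin, and it may not hold at other doses or times, so the proteomics must use the conditions I test. I will ask the facility to hold our slot until the counts are in.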